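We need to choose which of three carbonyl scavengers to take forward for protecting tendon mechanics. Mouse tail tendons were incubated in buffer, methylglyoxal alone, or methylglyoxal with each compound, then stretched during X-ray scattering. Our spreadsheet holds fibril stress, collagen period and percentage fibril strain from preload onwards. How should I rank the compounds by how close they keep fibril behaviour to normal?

Your ranking depends on where each group starts, so compare the preload periods, D₀, before scoring anything. Methylglyoxal can remove 1–2 nm, much of a normal fibril's extension to yield. A compound could thus change percentage strain solely by preventing shortening, leaving the period reached unchanged.

If baselines differ, tabulate each compound's difference from buffer, with confidence intervals, in absolute D at a consistently defined yield point and in stiffness, the steepest slope of smoothed fibril stress versus D in MPa/nm. Rank on those, listing preservation of D₀ separately and percentage strain as supporting information.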